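How far would you trust a benchmark, Mira, once its subject changed? A culture-adapted bird virus gives abundant sequencing reads, possibly because it grows so well. Budget a run on that performance and field isolates come back with too few viral reads to assemble.

Similarly, clinics judge staphylococci by the clear zone around an antibiotic disc. One species can be resistant yet pass the shared cutoff, probably because its zones start unusually large. Both standards assume that newcomers resemble the originals.

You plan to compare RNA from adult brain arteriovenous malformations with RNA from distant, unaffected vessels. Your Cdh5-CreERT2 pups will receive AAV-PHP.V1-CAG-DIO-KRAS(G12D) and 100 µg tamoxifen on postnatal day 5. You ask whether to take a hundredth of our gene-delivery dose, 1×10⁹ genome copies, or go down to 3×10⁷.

The first option also imports a standard, and will lean toward the work that set it. Gene delivery is your culture-adapted virus, or your typical staphylococcus. It demands widespread transduction, which sparse lesions probably don't. Expect nearly 60 lesions, fewer surviving adults and little tissue you could confidently call distant.

Take 3×10⁷, which yields about two lesions and lets the mice grow up. The supporting numbers are small, so try your lot at 1×10⁷, 3×10⁷ and 1×10⁸ first. Survey whole adult brains, and keep the dose that leaves a few well-separated lesions.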